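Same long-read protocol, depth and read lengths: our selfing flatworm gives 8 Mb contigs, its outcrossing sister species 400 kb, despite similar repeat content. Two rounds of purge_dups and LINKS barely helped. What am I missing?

My best bet is heterozygosity. Selfing makes the genome nearly homozygous, whereas the outcrosser's divergent haplotypes break the assembly graph. Purging removes duplicates afterwards but doesn't repair those breaks, and LINKS only scaffolds. You need to reassemble.

Run GenomeScope2 on accurate reads from both species, and check mapped depth before purging.

- Two clear k-mer peaks, an oversized assembly and many half-depth contigs indicate heterozygosity. Keep the haplotypes apart, using hifiasm for HiFi or its --ont mode for recent R10 reads, then take one haplotype. Aim for about 30x per haplotype. With Nanopore reads from one animal at that depth, you can also align them to the unpurged assembly, discard those assigned to purge_dups haplotigs, and reassemble with Flye. Repeat until no haplotigs remain, resetting cutoffs because filtered regions drop to half depth. Keep the round that best balances N50 and BUSCO duplication without losing completeness, not necessarily the last. Gains are uncertain in flatworms, so compare against your purged draft.
- A smear of low-coverage k-mers suggests multiple haplotypes if you pooled worms. Pooling is nearly harmless in a selfing line but damaging in an outcrosser, and more depth rarely helps. Sequence one animal, using amplified low-input HiFi if necessary, or use regenerated clones of one individual if the species allows it.
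- Additional peaks raise the possibility of polyploidy, which occurs in flatworms. Check with Smudgeplot and flow cytometry before purging further.

If you pooled, tackle that first. For a fresh single-worm preparation, starve the animal beforehand and preferably use an unmated one, since stored sperm adds haplotypes.

Should reassembly still stall, several generations of sibling mating can help. Otherwise, scaffold your best purged contigs with Hi-C, which can recover chromosome order although gaps will remain.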